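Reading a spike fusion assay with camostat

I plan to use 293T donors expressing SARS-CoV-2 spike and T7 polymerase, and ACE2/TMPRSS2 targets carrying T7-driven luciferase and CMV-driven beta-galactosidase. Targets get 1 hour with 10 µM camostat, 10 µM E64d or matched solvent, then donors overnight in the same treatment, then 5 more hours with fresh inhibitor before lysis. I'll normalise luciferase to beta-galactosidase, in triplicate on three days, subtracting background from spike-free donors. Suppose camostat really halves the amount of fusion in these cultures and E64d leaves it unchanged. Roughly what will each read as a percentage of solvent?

I'll start with what makes the light. Luciferase is transcribed only when donor T7 polymerase reaches the target's reporter, so the signal above spike-free background reports cytoplasmic mixing. Beta-galactosidase is made in the targets whether or not they fuse, so it should mainly correct for cell number and transfection.

My first concern is that the denominator could move with fusion. Large syncytia can die or detach overnight, and solvent wells might lose more beta-galactosidase than camostat wells. But dying syncytia would lose their luciferase too, and unfused targets still contribute beta-galactosidase. To turn a true 50% into 25% or 100%, the reporters would have to diverge twofold between treatments. That would take substantial, uneven cell loss, which should be evident in the wells and the raw values.

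Could the long incubation flatten the response? If nearly every target fused in both conditions, a slower rate would be hidden. Here, though, the amount of fusion really is halved, and each additional fusion brings more reporter template into contact with polymerase. Differences in timing and syncytium size may bend that relationship somewhat, but I see no reason to expect a large distortion.

I also wonder whether the inhibitors affect the reporters directly, particularly with the fresh dose before lysis. Camostat targets trypsin-like serine proteases, while E64d targets cysteine proteases such as cathepsins and calpains. Neither class is needed for these reporters to work or is likely to dominate their cytosolic turnover, and removing the medium leaves little drug in the assay. At 10 µM, I would expect any effect to be small.

So I expect camostat to read roughly 50% of solvent and E64d roughly 100%, after background subtraction and normalisation.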